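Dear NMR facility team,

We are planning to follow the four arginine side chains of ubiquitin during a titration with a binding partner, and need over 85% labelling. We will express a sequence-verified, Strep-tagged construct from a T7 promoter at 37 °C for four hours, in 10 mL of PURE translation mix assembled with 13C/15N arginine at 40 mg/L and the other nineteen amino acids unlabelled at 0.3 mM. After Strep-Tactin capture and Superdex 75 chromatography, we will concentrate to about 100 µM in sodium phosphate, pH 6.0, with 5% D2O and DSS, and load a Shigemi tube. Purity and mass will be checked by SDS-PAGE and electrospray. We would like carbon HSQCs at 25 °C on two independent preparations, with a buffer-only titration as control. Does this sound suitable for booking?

Your labelling target makes me look first for anything that could dilute or divert the arginine. In cells or crude extracts, metabolic enzymes can consume it or move its label elsewhere. PURE is assembled from purified components and largely lacks those pathways, and its usual energy supply, creatine phosphate, will not generate arginine. Amino acid arriving on charged tRNA should contribute only a few micromolar, as a rough estimate, against about 0.2 mM labelled arginine. Enrichment should comfortably exceed 85%, and electrospray can check it, since each labelled residue adds about 10 Da.

Next I check quantities. The reaction contains roughly 2 µmol of arginine, enough in principle for about 500 nmol of ubiquitin. A 300 µL Shigemi sample at 100 µM needs 30 nmol, or approximately 0.3 mg. At a rough yield of 0.1 mg/mL, you would make 1 mg, leaving reasonable room for purification losses.

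Could the other materials interfere? The standard Strep-tag II contains no arginine, so it adds no labelled signals. Incomplete removal of the initiator formyl group is expected with PURE, but it is recognisable by mass and lies away from the arginine-bearing binding surface. Gel filtration should remove free label and eluent. Phosphate can associate weakly with guanidinium groups, and DSS can bind some proteins, but neither is likely to disturb ubiquitin appreciably, and the buffer-only titration will show dilution effects.

For the spectra, carbon-bound protons avoid the solvent exchange that weakens guanidinium signals. Natural-abundance background will be faint beside the enriched sites. Some arginine peaks may overlap, particularly those from the flexible tail, but several side-chain positions are available to follow, and 100 µM is adequate for so small a protein.

This sounds suitable for booking, and I would go ahead as planned. I am fairly confident about both enrichment and sensitivity. The remaining risk is mostly an ordinary shortfall in yield, which you would see before the sample reached the magnet.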